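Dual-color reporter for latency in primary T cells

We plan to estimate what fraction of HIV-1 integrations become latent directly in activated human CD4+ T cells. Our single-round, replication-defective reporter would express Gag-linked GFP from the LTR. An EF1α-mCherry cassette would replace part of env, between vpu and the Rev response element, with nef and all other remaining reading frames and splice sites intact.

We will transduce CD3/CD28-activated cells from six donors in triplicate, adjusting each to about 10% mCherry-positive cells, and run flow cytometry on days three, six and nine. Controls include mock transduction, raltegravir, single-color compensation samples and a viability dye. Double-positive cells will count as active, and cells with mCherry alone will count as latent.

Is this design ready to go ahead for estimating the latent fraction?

Gag is a late product, so your GFP requires more than an active LTR. The provirus must also make enough Rev to export unspliced RNA. A cell can therefore transcribe HIV and produce Tat and Nef from fully spliced messages while making little or no Gag-GFP. With EF1α supplying mCherry, you would score that cell as latent.

The cassette's position adds to this risk. It puts a strong promoter inside the tat/rev intron, where it could alter splicing and lower Rev output even though every native splice site remains intact. Results differ between labs on whether a cassette in this position has that effect. If it faces forward and includes the usual EF1α intron, its donor could also splice to the downstream viral acceptor and produce Nef independently of the LTR. That makes Nef staining or CD4 loss an uncertain way to rescue the classification.

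Your controls handle several other problems well. Raltegravir should reveal signal from incoming particles or unintegrated DNA, while compensation and the viability dye address spillover and dying cells. At 10% transduction, only about one positive cell in twenty should carry multiple integrations if infection is roughly random. The later time points allow for a simple delay in Gag expression, but they cannot distinguish silence from persistently inadequate Rev. Six donors would all share that bias.

I am confident that the mCherry-only gate cannot establish LTR silence, though I cannot tell from the design how much it would inflate your estimate. I would rebuild before running the donor series, moving GFP to the nef position so that it reports early, Rev-independent expression, with the constitutive cassette downstream of it.

In one pilot donor, sort the mCherry-only cells and confirm that spliced tat/rev RNA is very low compared with double-positive cells. In the main experiment, count GFP-only cells above the raltegravir background as active, since EF1α expression can be weak at some integrations. The result will then estimate the latent fraction among detectable infections, with proviruses that silence both promoters remaining unseen.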